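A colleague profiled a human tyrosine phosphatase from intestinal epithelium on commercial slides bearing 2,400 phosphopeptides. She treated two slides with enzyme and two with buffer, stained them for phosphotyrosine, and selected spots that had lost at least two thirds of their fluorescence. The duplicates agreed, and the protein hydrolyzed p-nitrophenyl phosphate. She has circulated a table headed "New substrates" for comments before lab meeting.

The heading should read "Candidates with reduced antibody signal." Enzyme lodged on a phosphopeptide could dim the same spot on every slide, and activity on a generic substrate does not explain what happened at that spot. Even a dead enzyme can produce a longer hit list than the active one, so a stricter cutoff is no remedy.

She should repeat the screen alongside the same concentration of catalytic mutant, scoring both as 1 − (treated / buffer). Overlapping hits deserve examination, as cysteine mutants can trap substrates. Separate reactions containing 100 µM orthovanadate or 600 µM free phosphopeptide should retain staining, though both can block binding too.

To look for masking, she should probe one treated slide for the phosphatase. Another, with its buffer partner, should get 20 minutes each in 6 M and 3 M urea, then water washes, before phosphotyrosine staining. Spots that reappear were covered.

Above all, she needs to see product. I would accept the word "substrate" for soluble peptides that convert in an HPLC time course, quenched with 1% trifluoroacetic acid, with a known substrate and a random non-hit as controls.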